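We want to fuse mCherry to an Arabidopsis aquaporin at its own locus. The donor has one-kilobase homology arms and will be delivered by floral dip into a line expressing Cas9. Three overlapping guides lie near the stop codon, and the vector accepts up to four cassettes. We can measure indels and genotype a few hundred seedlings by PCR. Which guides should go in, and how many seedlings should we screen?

A usable allele requires a cut followed by correct repair at both ends. Write its frequency as p = c × r, where c is the probability of cutting and r is the probability of precise repair given cutting.

Adding cassettes aims to increase c. With a strong guide, however, c may barely move, so any decline in r lowers p. The loss can be severalfold, although saturation and interference between complexes remain unproven explanations.

Junction PCR measures roughly p + q, where q covers imperfect events that also amplify. When q dominates, p can collapse with little change in the total. We must therefore measure p itself, as correct full-length alleles amplified from outside both arms.

The procedure follows. Rank each guide by indels in about twenty transformants of this Cas9 line, then use one cassette of the winner. Keep it if p reaches a few percent. If targeting is poor, try three or four cassettes, or the runner-up alone.

Among n plants, the chance of no event is approximately exp(−np). Setting this to 5% gives n ≈ 3/p, or 75 plants at 4%.

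The supporting evidence is narrow and results vary by lab, so test any alternative beside the original.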